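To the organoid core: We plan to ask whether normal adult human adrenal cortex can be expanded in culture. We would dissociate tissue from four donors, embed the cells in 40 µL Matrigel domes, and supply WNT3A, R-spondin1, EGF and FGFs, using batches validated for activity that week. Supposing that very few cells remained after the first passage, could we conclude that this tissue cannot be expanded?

Dead growth factors would be most people's first suspect, but your activity checks cover that. Our concern is that you would be judging a tissue's capacity in a format developed for another kind of cell. Embedding rewards cells that can found an organoid alone. Where organoids arise by neighbours joining together, it probably obstructs them, and a failure of the format then looks like a limit of the cells.

Adult adrenocortical cells have modest proliferative capacity and rely on self-assembly. In Matrigel they tend to grow adherently, with most lost at passaging. Your result would therefore understate what they can do, and you could abandon a workable model.

These cells do expand when left floating without matrix, although the evidence comes from one laboratory. Please seed about 30,000 per well, directly in medium, in 24-well plates coated for two hours at room temperature with 1.6% Pluronic F-127 and washed twice with PBS. At every passage, divide cells recovered by cells seeded. Judge each donor on those ratios through passage three, after which you should expect a marked decline even in suspension.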